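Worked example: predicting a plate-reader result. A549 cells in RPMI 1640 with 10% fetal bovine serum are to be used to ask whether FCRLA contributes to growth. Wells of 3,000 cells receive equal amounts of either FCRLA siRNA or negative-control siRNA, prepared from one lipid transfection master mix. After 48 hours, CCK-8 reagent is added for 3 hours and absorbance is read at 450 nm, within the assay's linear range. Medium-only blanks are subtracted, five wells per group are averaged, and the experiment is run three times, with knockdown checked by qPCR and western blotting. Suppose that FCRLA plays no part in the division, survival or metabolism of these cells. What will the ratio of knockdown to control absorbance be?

I'll start with what the absorbance measures. Cells reduce the WST-8 in CCK-8 to a soluble formazan, so the blank-subtracted signal reflects cell number multiplied by reducing activity per cell. If FCRLA affects neither, removing it cannot move the signal, and any difference would have to come from the treatment itself.

Could transfection do that? Lipid reagents can slow A549 growth, but both groups get the same master mix and the same amount of RNA. Even a sizeable toxic effect should therefore reduce both readings proportionally and cancel in the ratio. Color from the medium is removed by the blanks, and the readings are in the linear range.

The less well matched factor is sequence. Either siRNA could repress unintended transcripts through its seed region, and confirming knockdown by qPCR and western blot would not exclude this. To lower the ratio to 0.8 in 48 hours, with a doubling time of roughly a day, the FCRLA siRNA would have to cost the cells about a third of a doubling, or cut their reducing activity by a fifth. Some sequences do that, especially at high doses, but nothing here points to a toxic sequence or an excessive dose. I would treat it as a possible explanation for an unexpected result, without building it into the prediction.

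I therefore expect a knockdown-to-control ratio of about 1.0, with individual experiments falling roughly between 0.9 and 1.1, however complete the knockdown is. If a reproducible drop did appear, I would try an independent siRNA or an siRNA-resistant rescue construct before attributing it to FCRLA.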